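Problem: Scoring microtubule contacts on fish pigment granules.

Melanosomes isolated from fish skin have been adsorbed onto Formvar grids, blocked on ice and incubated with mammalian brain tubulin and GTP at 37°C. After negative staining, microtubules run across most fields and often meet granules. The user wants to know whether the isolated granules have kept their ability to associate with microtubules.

Cause: These images record every microtubule that stayed through fixation and rinsing, whether a granule or the support held it. An ice-cold block may leave Formvar able to hold microtubules at 37°C, possibly through sites exposed by warming. Inactive granules can then appear attached.

Remedy: Prepare another set and block it at both temperatures. After the cold blocks and a rinse, float each grid on 10% goat serum with 1:100 protease inhibitor cocktail for 15 minutes at 37°C. Rinse quickly and proceed to tubulin. Equilibrating in warm buffer is no replacement, since it puts no protein on the film.

Verification: This remedy has mainly qualitative support from a single assay system and needs checking for melanosomes. Omit the granules and compare microtubule counts in random fields after no blocking, cold blocking and both blocks. The first should show that polymer formed, and the third should show hardly any. If it shows more, increase the warm blocking time and check again. Accept association only if granules are contacted more often than similarly sized latex beads processed identically.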